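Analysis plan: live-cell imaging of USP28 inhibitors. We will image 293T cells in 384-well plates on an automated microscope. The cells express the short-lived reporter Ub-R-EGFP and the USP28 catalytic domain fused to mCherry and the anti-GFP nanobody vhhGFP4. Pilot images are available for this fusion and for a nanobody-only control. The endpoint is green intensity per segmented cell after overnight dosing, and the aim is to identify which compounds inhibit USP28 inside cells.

A quick reading would label potent inhibitors inactive. Tightly tethered enzyme can preserve the reporter without catalysis, beyond what the nanobody alone does, so inhibited wells stay bright. Subtracting that background leaves almost no window.

Before screening, we will therefore weaken vhhGFP4 with R35Q, changing the arginine just before the conserved framework 2 tryptophan. We will image active, catalytically dead and enzyme-free versions at matched mCherry intensity. Because evidence covers few constructs, screening will begin only if the active fusion stays bright, the dead fusion is dim, and a validated inhibitor lowers EGFP.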